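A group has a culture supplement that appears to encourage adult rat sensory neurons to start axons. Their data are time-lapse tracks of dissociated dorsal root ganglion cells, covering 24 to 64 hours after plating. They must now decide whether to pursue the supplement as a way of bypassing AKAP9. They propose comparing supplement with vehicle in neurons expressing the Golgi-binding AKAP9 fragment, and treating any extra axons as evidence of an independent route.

Start from how an axon gets counted. Let s be the fraction of initially axonless neurons that stay viable, and p the probability that such a survivor initiates. Ignoring cells that initiate and then die, the observed fraction is f = s × p. The supplement's apparent effect is therefore its effect on survival multiplied by its effect on initiation.

The fragment, though adequate at 24–36 hours, lowers s over longer recordings. A merely protective supplement could thus resemble a bypass. Dividing by s does not repair this, because survivors may express little fragment and retain Golgi AKAP9.

The perturbation must therefore leave survival near control levels. Nucleofect before plating with membrane GFP and BFP-marked Cas9 targeting AKAP9. This CRISPR knockout lowers the protein by 48 hours and blocks initiation through 64. Cross targeting and non-targeting guides with supplement and vehicle. For each rat, score p blind as initiators divided by viable, initially axonless, marked neurons.

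A higher p in supplemented knockouts suggests bypass only if survival matches and 48-hour staining confirms depletion under both treatments.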